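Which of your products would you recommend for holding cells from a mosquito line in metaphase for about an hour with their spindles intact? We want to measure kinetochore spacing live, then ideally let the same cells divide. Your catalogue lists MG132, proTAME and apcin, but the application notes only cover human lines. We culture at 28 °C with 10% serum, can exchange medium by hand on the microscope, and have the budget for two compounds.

I'd buy MG132 and proTAME. MG132 is the best bet for the hold, since the proteasome is well conserved and it works in Drosophila cells, though washout can be slow. ProTAME is the second candidate, but needs activation by cellular esterases, and I can't confirm its activity in mosquito cells. Apcin alone is usually weak.

Try MG132 at 5, 10 and 25 µM and proTAME at 10, 25 and 50 µM alongside DMSO, choosing the lowest dose that holds for an hour. MG132 can take 30 to 60 minutes to act in Drosophila S2 cells and may lag in yours, so film from addition and time the hold from when anaphases stop. Release with four or five exchanges of 28 °C medium and film for two to three hours.

Measure spacing early in the hold and compare with untreated metaphases, because prolonged arrest weakens cohesion. Exclude cells whose sisters have separated, as they can arrest and look like metaphases again. If neither drug releases well, measure untreated cells just before anaphase and let them divide.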